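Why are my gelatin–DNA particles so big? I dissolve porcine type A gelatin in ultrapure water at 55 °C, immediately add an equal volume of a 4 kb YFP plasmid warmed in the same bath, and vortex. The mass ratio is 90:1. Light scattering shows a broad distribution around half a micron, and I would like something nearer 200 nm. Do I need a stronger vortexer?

The telling word is "immediately": your gelatin is still at 55 °C when the DNA arrives. That can double particle size and spoil uniformity even with vigorous vortexing. Keep dissolving it hot, but let both solutions settle at 37 °C before combining them, then vortex flat out for a minute. Room temperature may work about as well. The evidence separating the two is thin, so size a batch at each. If you later need stability in medium, give the finished particles four cycles of 55 °C for 30 minutes and 0 °C for 5 minutes.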